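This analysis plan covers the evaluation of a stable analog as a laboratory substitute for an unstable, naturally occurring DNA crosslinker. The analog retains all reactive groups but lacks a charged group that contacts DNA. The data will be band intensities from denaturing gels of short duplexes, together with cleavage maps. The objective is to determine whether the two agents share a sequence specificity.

We will allow for reversed preference, because the deleted group may both secure native binding and exclude other sites. Testing only the native site could misclassify a redirected analog as inactive. Both agents will therefore receive native, singly substituted and doubly substituted duplexes under matched conditions, with exposure subsaturating on each agent's best substrate. We will rank crosslinked fractions, calculated as crosslinked over crosslinked plus uncrosslinked intensity, within agents. Substitution requires concordant rankings and reacting bases, including at normally rejected sites. Since support for reversal is sparse, neither direction will be presumed.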